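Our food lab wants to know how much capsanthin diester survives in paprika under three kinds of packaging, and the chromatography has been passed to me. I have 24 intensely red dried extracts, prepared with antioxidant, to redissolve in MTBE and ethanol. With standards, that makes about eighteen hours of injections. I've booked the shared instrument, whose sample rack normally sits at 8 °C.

Those cold hours worry me, because diesters this apolar may crystallize even with MTBE around, and I'd blame the missing pigment on packaging. The rack goes to 20 °C, with the antioxidant covering oxidation. I'm reasoning from zeaxanthin dipalmitate, so paprika needs checking directly. I'll sample the reddest vial on loading and every hour for eighteen hours, then regress area on time. Hourly percent drift is 100 × slope / intercept. If the diesters slip but return after warming and mixing, I'll dilute and test again before comparing packages.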